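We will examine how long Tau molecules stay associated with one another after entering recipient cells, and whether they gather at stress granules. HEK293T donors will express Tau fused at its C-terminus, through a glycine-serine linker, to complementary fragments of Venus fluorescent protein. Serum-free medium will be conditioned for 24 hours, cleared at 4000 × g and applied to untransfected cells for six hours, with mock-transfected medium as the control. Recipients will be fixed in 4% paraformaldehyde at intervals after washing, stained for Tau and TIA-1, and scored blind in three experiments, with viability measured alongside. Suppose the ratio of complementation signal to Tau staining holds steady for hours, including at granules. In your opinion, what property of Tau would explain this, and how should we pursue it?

Your signal begins in the donors, where two Tau fusions come close enough for Venus to fold. Once assembled, Venus is effectively irreversible on this timescale. The pair stays tethered through secretion, conditioning, clearing and uptake, even if the Tau portions separated long ago. Unpaired fusions contribute only antibody staining.

In recipients, Tau dissociation therefore removes neither fluorescence nor staining, while degradation of the whole pair removes both. Either can leave the ratio steady. The same applies at granules, and fixation simply preserves the tethered pair. Your mock medium cannot reveal this.

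The tag might also alter Tau's folding or localisation, although a flexible C-terminal linker makes gross misfolding less likely. No such change is needed to explain the result.

I would not attribute the steady ratio to any property of Tau, because the Venus lock predicts it for both fleeting and stable associations. To measure persistence, use a reversible reporter such as NanoBiT, or lifetime FRET between separately labelled Tau molecules, and confirm that the signal can fall using a pair you can deliberately dissociate. Overlap with TIA-1 would show that the tagged material reaches granules, so repeat that part with untagged or small-epitope-tagged Tau before assigning the behaviour to Tau itself.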